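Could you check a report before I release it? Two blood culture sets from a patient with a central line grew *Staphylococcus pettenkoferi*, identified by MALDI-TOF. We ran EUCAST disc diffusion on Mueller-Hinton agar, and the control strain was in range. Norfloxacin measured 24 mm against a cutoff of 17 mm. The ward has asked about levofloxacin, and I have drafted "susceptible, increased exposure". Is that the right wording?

Leave levofloxacin pending and measure its minimum inhibitory concentration (MIC). This species usually gives norfloxacin zones of about 36 mm, so yours is some 12 mm short. Resistant isolates can give 22–25 mm and still clear the genus-wide cutoff. Your control shows that the test ran properly, but it cannot show that the cutoff suits the species.

1. Set up levofloxacin broth microdilution.
2. Under EUCAST version 15, report an MIC above 1 mg/L as resistant. Use your drafted wording for an MIC above 0.001 and up to 1 mg/L.
3. If the MIC contradicts the disc, check it with a gradient strip. Confirmed resistance overrides the screen.
4. If you cannot obtain an MIC, report "not determined" and give the reason.

In future, do the same for passing zones below roughly 30 mm in this species, and consider an MIC at any zone for bloodstream or bone infection. The evidence is thin and that trigger is unvalidated, so check it by plotting your own zones against MICs. A reduced zone alone does not prove resistance.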